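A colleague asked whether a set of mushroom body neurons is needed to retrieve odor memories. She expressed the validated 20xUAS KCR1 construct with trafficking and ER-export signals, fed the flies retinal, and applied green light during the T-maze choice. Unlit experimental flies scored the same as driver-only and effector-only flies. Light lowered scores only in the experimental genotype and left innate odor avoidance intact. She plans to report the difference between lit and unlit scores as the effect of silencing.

Her analysis is appropriate. Strong expression of an opsin with these signals can disrupt behavior before activation, as with Aion at 20xUAS, and the depressed baseline then makes the neurons seem less important. That would show up as a gap between unlit experimental flies and their genetic controls. Hers match, and she is using KCR1 at its recommended starting level. She has no reason to rebuild the line with fewer UAS copies. She should report the difference with its confidence interval and plot the control genotypes beside it.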